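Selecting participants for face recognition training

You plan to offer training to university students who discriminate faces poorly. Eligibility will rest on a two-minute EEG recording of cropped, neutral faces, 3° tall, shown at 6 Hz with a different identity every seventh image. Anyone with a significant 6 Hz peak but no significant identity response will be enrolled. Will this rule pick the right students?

Problem: The rule will enroll ordinary observers. Faces this small weaken the identity response, and most young adults fail at one fixation position or another. The 6 Hz peak nearly always survives, so requiring it offers no protection. Students selected through a chance miss may then pass at follow-up and appear to have benefited from training.

Fix: Rebuild the screen, starting with the change that matters most.

1. Enlarge the faces to between 6.7° and 12° tall. If there is time for only one condition, use 6.7° with fixation just below the nasion.
2. Pool occipitotemporal electrodes, sum harmonics 1–6, 8 and 9 of the 6/7 Hz identity rate, and require z > 1.64 against surrounding bins.
3. Record again whenever a student fails. Even with adequately sized faces, roughly a third of people miss somewhere when five positions are tried.
4. If the failure repeats, move fixation to each eye, the nose and the mouth, recording twice at each.

Treat students as training candidates only if the response stays undetected with larger faces across repeats and positions.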